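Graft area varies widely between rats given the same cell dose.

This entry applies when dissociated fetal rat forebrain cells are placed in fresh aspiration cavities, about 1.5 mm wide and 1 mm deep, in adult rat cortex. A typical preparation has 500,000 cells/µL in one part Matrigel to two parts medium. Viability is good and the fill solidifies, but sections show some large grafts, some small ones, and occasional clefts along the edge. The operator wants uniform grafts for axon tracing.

Densely packed fetal cells in a small cortical cavity can be held by less Matrigel than a firm gel normally requires. Clefts may look like a reason to strengthen the gel, but ratios of 1:2 and 1:3 can themselves give uneven sizes and poor host contact. When the fill sets and still leaves gaps, dilute first. This advice has a slim basis in mice and does not hold in every lab, so verify it in rats.

1. Change to 1 part Matrigel plus 4 parts medium, keeping the mix cold and the cell density unchanged. Typical stock then gives about 2 mg/mL protein. Do not raise it just to meet the familiar 3-4 mg/mL guideline.
2. Write down the stock concentration, because the same ratio differs between lots. The mouse recipe includes methylprednisolone and 20 ng/mL VEGF. Their individual effects are unclear, so keep additives fixed while changing the matrix.
3. Irrigate until the cavity stops bleeding, which generally takes 5-20 minutes.
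4. Calculate the fill as π × radius² × depth. These dimensions require 1.77 µL, and absorption into nearby tissue may call for roughly another 0.5 µL.
5. Give the suspension 10-30 minutes to gel, then seal with a coverslip. Do not declare failure because it is runny at ten minutes. If adding a second layer, give the first 20-30 minutes.
6. Run 1:3 and 1:5 alongside 1:4. After about two weeks, assess area, spread between rats, edge gaps and how evenly the cells are distributed.
7. Measure vessel density separately against the uninjured hemisphere. A 1:5 mix may give better vascularization at the cost of a smaller graft.

Repeat the titration whenever you enlarge the lesion, use an unconfined site, lower the cell density, or change the cells or scaffold.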